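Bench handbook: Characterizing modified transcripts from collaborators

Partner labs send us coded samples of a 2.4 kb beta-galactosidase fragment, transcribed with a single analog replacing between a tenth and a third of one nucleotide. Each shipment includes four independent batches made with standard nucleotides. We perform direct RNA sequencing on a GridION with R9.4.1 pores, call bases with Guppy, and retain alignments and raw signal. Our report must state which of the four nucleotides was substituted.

1. Compare every position with itself in the standard batches. Calculate e = mismatches / (matches + mismatches), then score = e(sample) − mean e(standards). This matters most because totals by base can accuse the wrong nucleotide. U is the least accurate call to begin with, and both pseudouridine and biotinylated C add errors mainly there. Removing a pooled background cannot fix that. The pore reads about five nucleotides at once, so disturbance of neighboring U calls is a plausible but untested explanation.

2. Use scatter among the four standards to choose a depth requirement and noise floor. Sparse coverage produces extreme scores by chance.

3. Order the retained positions by score and count reference bases in the upper and lower 5%, roughly 120 positions apiece. Nominate the base enriched in the upper group over both the lower group and the entire fragment. These comparisons keep a merely abundant base from winning.

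4. Repeat at other cutoffs, such as 2% and 10%, and with one standard treated as the sample. Trust only enrichment that persists across cutoffs and is absent between standards.

5. Reserve pooled curves for displaying dose response. A flat curve does not exclude methylated A, which hardly moves them.

6. Seek corroboration from indel rates and from dwell times in five-base windows centered on the nominee. Judge the size of each shift, since plentiful reads make trivial differences significant. Biotinylated C may lengthen dwell by about half, while other base modifications may shift it by around a tenth or less. Raw current can help, but may miss pseudouridine and N1-methyladenosine.

7. Report a probable parent base only. The ranking cannot separate cytidine modifications or classify single molecules, and it is unreliable for 2′-O-methylation, where C can masquerade as A.

8. Run known modified transcripts, because the evidence behind this procedure is thin. Repeat them whenever the sequence, modification, pore or caller changes.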